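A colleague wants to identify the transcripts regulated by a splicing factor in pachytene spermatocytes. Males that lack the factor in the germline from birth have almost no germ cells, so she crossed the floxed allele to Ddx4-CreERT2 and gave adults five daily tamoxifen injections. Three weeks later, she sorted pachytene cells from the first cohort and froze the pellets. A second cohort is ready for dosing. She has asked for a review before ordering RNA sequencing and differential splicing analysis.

Use the second cohort to find the collection day before sequencing anything. Take testes 0, 2, 4, 6 and 8 days after the final injection, or just the first three if mice are limited.

Spermatocytes can lose a protein within days without dividing. If they then die and their deficient precursors stall, the pachytene gate at three weeks will hold mostly cells that escaped deletion. Her pellets could show nearly normal splicing even if the factor is essential.

On staged sections, count pachytene cells per tubule in mutants and tamoxifen-treated controls, and co-stain for the factor. Multiply the count by the protein-negative fraction to estimate usable yield. Sort on the earliest day when most cells are negative and counts are still close to control values. Day 2 is a sensible guess, but it rests on experience with one gene, so let her sections decide.

She should also fix tissue from every sequencing donor to confirm depletion. The existing pellets represent the knockout only if their cells prove to lack the factor.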